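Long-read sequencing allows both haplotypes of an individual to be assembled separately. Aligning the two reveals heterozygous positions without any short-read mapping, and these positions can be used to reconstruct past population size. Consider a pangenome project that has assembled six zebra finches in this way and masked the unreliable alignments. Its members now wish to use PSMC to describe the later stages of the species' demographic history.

A single run per bird could show a population boom that never happened, however accurate the assembly. Dividing PSMC's first time interval may erase such a peak in one finch yet introduce one in another. Fit each bird with the undivided `-p` pattern, `"4+25*2+4+6"`, alongside `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`, keeping other settings equal. Agreement between the last two cannot rule out an error caused by division. For each bird, retain the fit in which single recent intervals protrude least above their neighbors, even if the birds end up with different patterns. Broad rises are no reason to reject a fit.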